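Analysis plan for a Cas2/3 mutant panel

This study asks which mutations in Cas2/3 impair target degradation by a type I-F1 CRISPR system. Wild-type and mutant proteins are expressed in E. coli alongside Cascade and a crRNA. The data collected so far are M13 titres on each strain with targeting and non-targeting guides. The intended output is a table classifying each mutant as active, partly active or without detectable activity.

A table built from these titres could list inactive mutants as fully active. Cascade of this subtype can hold back M13 simply by binding, and a non-targeting guide cannot expose this because it eliminates binding as well as degradation.

We will therefore first measure plaques with the targeting guide by itself, with each of Cas2/3 and Cascade, and with both. Should Cascade equal the complete system, titres will be excluded as evidence of any Cas2/3 activity, and we will not attempt to recover them by reducing its expression. Should protection require Cas2/3, they will be retained. Because the precedent is a single system, each new target or expression level will be checked afresh.

The primary outcome will be plasmid interference. Strains will receive either a multicopy plasmid bearing the PAM and protospacer or a non-target plasmid. Spacers will be full length and fully complementary. Serial dilutions will be plated under induction and selection for all plasmids in at least three independent experiments. We will calculate I = (non-target colonies per µg) / (target colonies per µg).

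Cascade has a marked partial effect on this outcome, so the Cas2/3 contribution will be expressed as I(mutant) / I(Cascade only). Classification will proceed only if the gap between wild type and Cascade only clearly exceeds replicate variation. Mutants matching wild type will be called active, those clearly between the controls partly active, and those matching Cascade only without detectable activity. A nuclease-dead variant will provide an additional reference.

Assignments will be confirmed biochemically, since colony counts do not show cleavage. Reactions containing 5 nM target plasmid, 30 nM Cascade and up to 1 µM Cas2/3 will run for one hour at 37 °C. Cobalt, manganese and nickel will be screened, as magnesium may sustain ATPase activity alone. Normal function will mean nicking in the absence of ATP, degradation with 2 mM ATP and a regenerating system, and no loss of non-target DNA.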